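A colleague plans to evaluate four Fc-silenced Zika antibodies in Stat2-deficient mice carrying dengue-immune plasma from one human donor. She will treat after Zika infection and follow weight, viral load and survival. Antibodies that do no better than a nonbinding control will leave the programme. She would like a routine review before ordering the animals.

Each outcome will come from a candidate acting amid one donor's enhancing antibodies. With dengue-2 in interferon-receptor-deficient mice, some silenced antibodies fail against a mouse serum yet protect against a human one. Whether Zika behaves similarly needs checking.

She should titrate her plasma, two other donors' samples and a mouse immune serum on K562 cells with Zika. She should then test candidates around each enhancement peak, beside strong and nonbinding controls, and rank by suppression plus neutralization. I recommend proceeding with that addition, saving any antibody whose verdict varies as a second-line candidate.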